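When is an effect pinned on the wrong cells? Zebrafish hearts lacking two particular genes seem to have extra pacemaker tissue, judging by a pacemaker reporter. In fact they have lost it, and much of the glow belongs to cells of the heart's covering, which the reporter also marks. An overlooked second population can reverse a conclusion.

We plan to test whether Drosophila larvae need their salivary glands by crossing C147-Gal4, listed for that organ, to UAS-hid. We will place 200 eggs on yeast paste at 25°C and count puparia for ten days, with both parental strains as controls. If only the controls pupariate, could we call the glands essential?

Like the reporter, C147 is our sole evidence of which cells are involved, and death stands in for the glow. Any vital tissue that it also reaches would be killed, with the glands taking the blame. Parental controls cannot expose this. C147, AB1, T155 and 34B all leave no larvae with hid, probably through such expression, whereas larvae without glands can pupariate. The conclusion would be wrong, so test the question as follows.

1. Substitute GawB-derived hsp70-Gal4, which is on in larval glands without heat shock.
2. Check with nuclear GFP that nothing else fluoresces in any instar.
3. Cross to UAS-hid with GFP, rear at 25°C, and keep below 30°C to avoid body-wide induction.
4. Provide freshly made yeast paste, kept moist.
5. Verify that glands are missing, then count puparia against reporter-only controls.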